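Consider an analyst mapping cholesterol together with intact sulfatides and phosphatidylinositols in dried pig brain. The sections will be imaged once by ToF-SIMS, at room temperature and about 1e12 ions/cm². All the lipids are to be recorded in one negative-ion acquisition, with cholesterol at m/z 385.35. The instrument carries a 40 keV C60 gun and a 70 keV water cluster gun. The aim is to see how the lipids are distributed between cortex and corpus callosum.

Most analysts would reach for the gentler cluster beam, and here they would be right.

That instinct misleads when Ar/CO2 is chosen over C60 for single-pass, positive-ion imaging of dried brain. Ar/CO2 fragments less, but it delivers little energy per unit mass and lacks water's ionisation enhancement, so it can return fewer counts at m/z 369. In the present job the gentle beam is water and the ions are negative. Water both preserves the lipids and gives the better cholesterol signal, whereas C60 gives little m/z 385 from grey matter. There is no sensitivity to be gained by accepting more fragmentation, and the work proceeds in the ordinary way.

Begin by selecting water and setting the cluster size. The number of molecules is the beam energy divided by the product of the target energy per mass and the molecular mass. A suitable target for negative-ion cholesterol is 0.35 eV/u, giving n = 70,000/(0.35 × 18), or about 11,000. This optimum rests on limited evidence from pure films, so check on a spare piece of tissue that cholesterol and the other lipids are clearly detected.

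Next, acquire each image from an unexposed area at the planned dose, keeping the settings constant between sections. Extract m/z 385.35 and the intact lipid peaks from the same acquisition. Cholesterol should be visible throughout the tissue.

Then mark about five areas in the cortex and five in the corpus callosum. For each ion, calculate yield = counts/(dose × area) and average within each tissue type. This puts regions of different sizes on the same footing.

Finally, compare the callosum-to-cortex ratio with independently measured concentrations before describing contrast as abundance. Water appears less prone to matrix effects than the other beams, but ion counts are still an indirect measure of concentration.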